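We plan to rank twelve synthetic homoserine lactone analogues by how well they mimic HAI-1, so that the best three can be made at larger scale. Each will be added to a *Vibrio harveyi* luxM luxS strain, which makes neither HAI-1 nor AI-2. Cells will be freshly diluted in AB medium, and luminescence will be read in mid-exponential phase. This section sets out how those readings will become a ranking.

The usual approach ranks compounds by the light each induces alone, but that can make a perfect mimic look inactive. In at least one luxM luxS strain grown this way, HAI-1 itself yields about a thousandth of the light of equimolar AI-2, although it roughly doubles the response to low AI-2. Laboratories do not all find the same pattern, so a pilot will determine our score.

1. We will dilute three independent overnight cultures 1:100 in AB medium. Each will receive vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 or both signals in separate wells.
2. We will read blank-corrected light per OD600 in mid-exponential phase, then keep that dilution and read time for every plate.
3. If HAI-1 is nearly dark alone but enhances AI-2, all screening wells will contain 0.25 µM AI-2. If it induces strongly alone, we can omit AI-2. If it does neither, we will verify the stock with an HAI-1 reporter before continuing.
4. We will run a dilution series of every analogue beside D-HAI-1, with matched solvent. The series will extend well below 0.1 µM, because HAI-1 above that level adds no further boost. A single high dose could make strong and moderate mimics tie.
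5. Within each culture, we will calculate relative activity as (S − B)/(H − B). Here S is light per OD600 with the analogue, H is the value with a saturating dose of D-HAI-1, and B is the value with neither, all in the chosen background.
6. We will estimate the concentration at which each analogue reaches a relative activity of 0.5. A twofold boost is a narrow window, so compounds that differ by less than the variation between cultures will share a rank and be retested.

The three analogues that reproducibly reach that activity at the lowest concentrations will go forward to synthesis.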